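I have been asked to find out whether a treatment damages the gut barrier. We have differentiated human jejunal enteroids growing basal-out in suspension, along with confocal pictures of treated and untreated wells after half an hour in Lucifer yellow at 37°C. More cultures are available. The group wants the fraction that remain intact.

Most people would start by counting bright lumens as leaky. However, healthy enteroids like ours can concentrate this dye, probably through apical BCRP, so I could get the answer backward.

I'll preload at 100 µM for about 30 minutes at 37°C, then follow the lumen-to-bath ratio, R, for 90 minutes with calcium present. Retention is R(t)/R(0). I'll count an enteroid as intact if it loads, holds its signal and dims after excess EDTA. Lumens that never load remain unresolved. Evidence is thin and labs disagree, so I'll try untreated wells first.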